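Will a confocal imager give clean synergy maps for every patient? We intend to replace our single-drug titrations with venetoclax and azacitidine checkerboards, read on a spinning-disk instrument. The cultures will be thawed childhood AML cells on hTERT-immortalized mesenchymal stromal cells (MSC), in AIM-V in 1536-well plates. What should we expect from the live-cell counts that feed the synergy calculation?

Expect mostly usable counts, but some samples added in fresh AIM-V will pull the MSC layer into clumps, whatever the microscope or dosing layout. Feeder-only wells remain intact, so examine the actual cocultures before treatment and at final imaging. Don't calculate synergy from strongly detached ones.

Rerun those samples with the blasts suspended in AIM-V conditioned on MSC for three days, adding 2 µL to the well's 4 µL, next to a fresh-medium comparison. This cuts detachment markedly without abolishing it. Inspect again, and build your maps from the layers that hold.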